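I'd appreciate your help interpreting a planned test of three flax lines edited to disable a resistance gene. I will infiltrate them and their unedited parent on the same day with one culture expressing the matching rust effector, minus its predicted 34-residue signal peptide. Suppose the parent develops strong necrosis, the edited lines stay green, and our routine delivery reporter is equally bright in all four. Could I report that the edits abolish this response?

Yes. Removing a predicted signal peptide causes trouble when it leaves a genuine rust effector with little or no activity, so that a candidate is rejected without ever having been tested in a working form. In your comparison, strong necrosis in the parent would show that this very construct retains what recognition requires and makes enough protein. The plants are what differ. Use the single construct as planned, score all four lines after 8–10 days, and report the green edited lines as having lost the response.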